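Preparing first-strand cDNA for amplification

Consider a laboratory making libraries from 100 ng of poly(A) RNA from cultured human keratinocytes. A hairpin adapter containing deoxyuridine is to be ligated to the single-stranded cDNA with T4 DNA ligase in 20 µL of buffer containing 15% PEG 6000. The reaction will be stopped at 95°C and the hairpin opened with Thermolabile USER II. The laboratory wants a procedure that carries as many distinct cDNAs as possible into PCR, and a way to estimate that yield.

The decisive choice is to place a purification between ligation and cleavage. Direct addition of enzyme is tempting because free adapter is cut almost completely in ligation buffer. A completed, heated ligation behaves differently: even after twofold dilution, approximately 90% of the product remains uncut and amplifies poorly. After cleanup, the great majority is cut, at a cost of about a tenth of the sample. The reason for the inhibition is unresolved, since purification changes the buffer and removes other components at once.

The adapter should carry its dU in the base-paired stem, as loop positions are cleaved less completely. After ligation, heating and cooling, the volume is raised to 50 µL with water. The sample is purified on a silica column suited to short single strands, such as RNA Clean & Concentrator, and eluted in 16 µL water. It then receives 2 µL of 10× CutSmart buffer and 2 µL of USER II (1 U/µL) and is incubated at 37°C for 15 minutes. Longer or stronger digestion is not an established alternative to purification.

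A second column removes most of the short adapter fragments, limiting dimers and replacing gel purification at this stage. The PCR cycle number is then retitrated, because more template needs fewer cycles.

To measure cleavage, a defined-length cDNA mimic is carried through every stage, including heating. Equal amounts, with and without USER II, are resolved on a denaturing gel, and the intact ligated band is quantified:

Cleaved fraction = 1 − (treated intensity / untreated intensity).

Column recovery is determined separately with an oligonucleotide the size of the product, giving:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Around 70% of ligated molecules can be expected to remain usable. This estimate rests on model oligonucleotides, so recovery should be checked near the working amount. Inputs as low as 10 ng poly(A) RNA can give usable but less complex libraries. Kits validated for direct USER addition can still be used as directed, although their success does not transfer to this reaction.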